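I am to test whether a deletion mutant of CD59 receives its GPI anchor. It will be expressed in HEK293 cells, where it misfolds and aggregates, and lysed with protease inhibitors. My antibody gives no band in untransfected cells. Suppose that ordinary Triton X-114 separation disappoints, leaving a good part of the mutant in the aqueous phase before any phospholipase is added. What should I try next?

The obvious worry is a cross-reacting soluble protein, but the blank untransfected lane disposes of that.

What bothers me more is that I am detecting one exposed feature on molecules that are packed together. Anything covered goes uncounted, however much is there. In fixed brain, astrocytes containing the reporter GFP can barely stain for it until the sections are heated, probably because fixation hides the antibody's sites.

My detergent has to reach a lipid, and clumped protein could keep it away. I would then score anchored molecules as unanchored. Aggregated GPI proteins can remain substantially aqueous, probably for this reason, though I need to check that mine does.

So I will denature the whole lysate before the first separation, with a native aliquot alongside. Treating only the detergent phase would miss the very material in question. Equal volumes of lysate and 6 M guanidine hydrochloride, 120 µL each, give 3 M, and I will allow 45 minutes.

Next I add 150 µL of 2% and 1,000 µL of 0.1% Triton X-114. That leaves about 0.5 M guanidine, at which the anchor-cleaving enzyme PIPLC does not work. I will therefore separate, draw off the aqueous layer, and add 550 µL of the 0.1% buffer to the 50 µL detergent phase. Only then will I incubate with and without 8 U PIPLC, and look for loss from the detergent.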